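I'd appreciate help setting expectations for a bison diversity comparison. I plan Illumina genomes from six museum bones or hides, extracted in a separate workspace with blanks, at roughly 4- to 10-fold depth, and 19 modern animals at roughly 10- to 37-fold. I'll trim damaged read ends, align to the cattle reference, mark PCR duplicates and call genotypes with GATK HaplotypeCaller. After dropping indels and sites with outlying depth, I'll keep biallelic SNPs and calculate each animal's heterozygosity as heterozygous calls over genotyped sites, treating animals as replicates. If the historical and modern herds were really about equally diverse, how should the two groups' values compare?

I'll start with how often a true heterozygote can be recognized. With exactly four reads, all come from one allele 12.5% of the time, against 0.2% with ten. Depth also varies among sites, and a confident variant call usually needs about two supporting reads. At a mean depth of four, the alternative allele gets fewer than two reads roughly 40% of the time. That falls to about 14% at sevenfold, 4% at tenfold and almost nothing at twentyfold.

The losses therefore fall mainly on the museum animals. Dividing by genotyped sites doesn't repair this, because miscalled homozygotes stay in the denominator, and dropping depth outliers leaves ordinary shallow sites in place. Alignment to cattle probably adds to the loss, since short fragments carrying non-reference alleles map less readily.

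Could residual damage push the other way enough to compensate? If roughly 0.5% of cytosines still read incorrectly after trimming, two matching errors among six reads would give one or two false heterozygotes per 10,000 bases. Against a rough true heterozygosity of 10 to 20 per 10,000, a 20% dropout removes two to four. Damage could thus offset much of the loss in a poor specimen, but at 0.1% residual damage its contribution is about 25 times smaller. For trimmed museum material, I expect dropout to dominate.

So equally diverse herds would probably look unequal, with historical values roughly 10 to 25% lower on average, perhaps 30 to 40% lower at fourfold depth and only slightly lower at tenfold. That could mimic a modern gain in diversity or conceal a real decline. I would downsample all animals to a common depth, estimate heterozygosity from genotype likelihoods over shared callable sites, including invariant ones, and repeat with transversions only. Running downsampled modern genomes through the original pipeline would measure the depth bias directly.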